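Dear colleague,

Anyone growing mouse fibroblasts immortalised with large T would naturally assume that p53, the damage regulator it inhibits, is out of action. Yet prolonged, severe DNA damage still induces p53's target genes, probably because strong signalling rouses enough of the restrained protein.

Soil microbiologists place similar trust in irradiation. A few resistant cells can survive it, multiply when the soil is moistened, and be mistaken for the strain under study. In both fields, what was supposedly eliminated can return as a sizeable signal. That brings me to your plan.

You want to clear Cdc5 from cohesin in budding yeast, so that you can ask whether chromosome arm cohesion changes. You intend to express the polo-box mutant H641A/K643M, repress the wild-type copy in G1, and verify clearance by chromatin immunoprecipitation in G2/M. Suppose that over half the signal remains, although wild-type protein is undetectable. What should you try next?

You would be relying on an impairment to achieve a removal, and an impaired protein may still do much of its work. Your substitutions stand where large T and irradiation stood, and the persistent signal is most likely surviving docking. Hunting for another recruiting factor could waste months.

Mutating just the phosphate pincer normally leaves some 50–70% of the signal, possibly because the peptide-binding cleft is intact. Longer repression won't cure that, since the mutant itself is binding. Alter the cleft, either by adding W517F to your construct or by making W517F/V518A/L530A. Both nearly eliminate recruitment. Keep the repressible copy for growth, confirm that mutant and wild-type protein levels match, and check several arm sites against an untagged strain before you score cohesion.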